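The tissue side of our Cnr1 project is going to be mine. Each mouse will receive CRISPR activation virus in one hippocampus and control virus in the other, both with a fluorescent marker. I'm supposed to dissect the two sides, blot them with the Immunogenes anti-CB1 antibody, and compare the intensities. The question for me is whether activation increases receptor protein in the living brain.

I need to settle what I'm measuring before I draw any boxes. This antibody gives a dominant band around 33 kDa and a fainter one around 45 kDa. In well-transduced mouse hippocampus only the upper band rises, nearly doubling. The same split occurs in cortical cultures, where that band gains about two- to fivefold. Other labs' results are mixed, so I'll verify the pattern in our tissue.

Reading just the big band would have me report a failure. Summing wouldn't help much, because if the upper band were a fifth of the signal and doubled, I'd see only 1.2-fold overall. Both bands seem to disappear in knockout brain, although the evidence is thin, and depending on the gene wouldn't guarantee that a band tracks increased expression anyway.

First, I'll use the marker to dissect well-transduced tissue and the matching region on the control side. I'll reserve some of each for RNA and confirm that Cnr1 mRNA is up.

Second, I'll run twofold dilutions of lysate from both sides. I need a range for each band, and for β-actin, in which signal follows load. Otherwise a flat 33 kDa band might simply be saturated.

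Third, I'll put each animal's two samples on the same gel and measure the bands individually, with background subtracted. The 45 kDa band is my first choice for the primary readout.

Fourth, I'll divide each band by its lane's β-actin, then by the mean of that ratio for the same band on the control sides. I'll keep the animals paired for the statistics and report both fold changes by apparent mass, moved or not.

If the upper band alone increases, I'll seek confirmation from a second antibody or from agonist responses in slices. If both stay flat with mRNA up, I'll reprobe the lysates with another antibody.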